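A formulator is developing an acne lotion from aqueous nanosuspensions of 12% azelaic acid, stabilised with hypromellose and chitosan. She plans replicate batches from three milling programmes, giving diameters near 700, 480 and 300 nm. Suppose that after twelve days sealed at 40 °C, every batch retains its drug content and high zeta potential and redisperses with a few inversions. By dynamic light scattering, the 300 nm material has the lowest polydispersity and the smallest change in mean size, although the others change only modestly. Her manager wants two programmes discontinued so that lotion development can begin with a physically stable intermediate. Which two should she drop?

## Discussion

The apparent choice is to keep the 300 nm material, but that depends on whether the measurements could detect the likely failure. Retained drug content argues against degradation, while high zeta potential and easy redispersion make aggregation and caking minor concerns. None of these excludes crystal growth, since a large crystal contains the same drug and can carry the same charged coating.

Azelaic acid is unusually soluble for a nanosuspension drug, at roughly 2 g per litre at room temperature and considerably more when warm. That favours Ostwald ripening, and material dissolved at 40 °C can also deposit on existing crystals during cooling. Hypromellose may slow this, but cannot be assumed to stop it. The finest grade has the greatest driving force for dissolution and may carry the most milling damage.

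Ripening might be expected to raise the measured diameter. However, if growth produces a separate population of plates or needles tens of micrometres long, these can settle out of the beam or fall outside the useful range of dynamic light scattering. The instrument then reports the remaining fines, which may look narrow and unchanged even after substantial mass has left them. The coarse crystals could still redisperse on inversion and count in the assay. The ranking therefore cannot establish which programme is most stable, and the apparent winner could be the grittiest.

Hidden growth is a substantial risk rather than a demonstrated result, and it does not prove that the coarser grades are better. She should drop none on these data. She should first examine undiluted, redispersed samples of every aged batch by polarised light microscopy, against fresh or initial material, and then keep the programme with the least coarse crystal growth. If all three are free of it, dropping the 700 and 480 nm programmes is reasonable.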